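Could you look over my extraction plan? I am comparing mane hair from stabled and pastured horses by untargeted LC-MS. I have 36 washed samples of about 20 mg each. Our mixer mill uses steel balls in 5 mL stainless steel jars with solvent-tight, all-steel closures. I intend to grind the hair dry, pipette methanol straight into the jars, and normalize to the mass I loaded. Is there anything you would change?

The background in an untargeted run depends partly on the surfaces that the solvent touches. When steel beads grind hair in plastic tubes, they scratch the walls, and organic solvent then extracts contaminants that can suppress analyte signals. In that case, the powder should be moved to a clean tube and weighed first. Your jars and closures are steel, so there is no scratched plastic to extract. Go ahead with your plan, since a dry transfer would only cost you powder.

1. Rinse the jars three times with methanol. Wash the balls three times with water and three times with isopropanol, and dry everything. Repeat between samples to prevent carryover.
2. Vacuum-dry the hair to constant mass, which takes about five hours, so that moisture does not distort the weights.
3. Cut it into short pieces and record the mass loaded into each jar.
4. Mill dry, starting at about 30 seconds. Use spare hair to find the shortest time at which blank-filtered feature counts level off.
5. Add 1 mL of methanol to each jar, close it, and sonicate in an ice bath for one hour.
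6. Move the suspension to a centrifuge tube, spin until clear, and collect the same volume of supernatant from every sample.
7. Evaporate under vacuum at room temperature, redissolve in 100 µL of 1:1 acetonitrile and water, and load into glass inserts.
8. Use a pooled extract to choose the injection volume that gives the most features with little saturation.
9. Take blanks through the entire procedure, including milling, and drop features below three times their blank intensity.

Finally, divide each intensity by the dry mass you loaded. That is the right denominator here because all of the hair remains in the jar for extraction.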